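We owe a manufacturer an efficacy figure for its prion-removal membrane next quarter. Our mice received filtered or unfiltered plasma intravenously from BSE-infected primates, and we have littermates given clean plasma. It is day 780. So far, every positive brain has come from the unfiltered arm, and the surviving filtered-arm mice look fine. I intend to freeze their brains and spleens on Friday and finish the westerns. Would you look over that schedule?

Add spinal cords to Friday's work. Outwardly healthy mice this old can harbour prion deposits that only cord immunohistochemistry reveals. Plasma also favours transmissible illness without detectable abnormal prion protein, so your westerns might exaggerate the membrane's benefit.

Before culling, test everyone's limbs and tail, and search earlier records for weakness.

At necropsy, keep each entire cord with dorsal roots, littermates included. Put cervical, thoracic and lumbar blocks into fixative and freeze the short gaps. Split brains and spleens between fixative and freezer.

Afterwards, stain everything fixed with SAF-32, validated on positive and elderly negative cord. Compare spongiform change blind with the littermates.

Any specific deposit or protease-resistant band establishes infection. Unexplained weakness or excess lesions alone make a suspect, whom negative RT-QuIC cannot acquit. Earlier negatives whose cords were discarded are indeterminate.

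Send the manufacturer three values of 1 − (filtered attack rate / unfiltered attack rate), each with confidence bounds, using western positives, all infected mice, and those plus suspects. Nobody can predict this membrane's performance, but successively lower values would suggest atypical disease is getting through.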